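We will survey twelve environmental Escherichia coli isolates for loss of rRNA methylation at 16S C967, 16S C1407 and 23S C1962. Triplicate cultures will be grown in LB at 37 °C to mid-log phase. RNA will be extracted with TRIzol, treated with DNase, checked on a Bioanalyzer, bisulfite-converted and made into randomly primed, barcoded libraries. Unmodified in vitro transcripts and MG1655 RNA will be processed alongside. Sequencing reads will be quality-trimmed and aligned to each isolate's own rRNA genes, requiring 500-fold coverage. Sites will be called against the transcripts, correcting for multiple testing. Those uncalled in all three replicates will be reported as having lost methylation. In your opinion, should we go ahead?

The chemistry has to suit the marks, since bisulfite would miss many kinds of RNA methylation. All three of your sites carry 5-methylcytosine in E. coli, so they should remain C when methylated and read as T when not. They are normally heavily methylated in growing cells, which makes the expected contrast large.

The comparison with in vitro transcripts deserves the closest look. Native rRNA carries other modifications and may fold differently, so its background conversion need not match exactly. If it converted less completely, an unmethylated site could be called methylated and a real loss overlooked. However, TRIzol strips away ribosomal proteins, conversion is normally run under denaturing conditions, and any substantial failure would be evident at neighbouring cytosines in the same reads. Residual genomic DNA could also distort the signal, but DNase treatment and the great abundance of rRNA make that unlikely.

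Nearby modifications, such as the methylated G966, could impede reverse transcription in native RNA alone. That should mainly reduce coverage, which your threshold guards against, and MG1655 will show whether each site is detectable in its natural setting. Aligning to each isolate's own genes also keeps a genomic C-to-T variant from being mistaken for conversion.

Treating an uncalled site as a loss would be dangerous with weak data. At 500-fold coverage, though, a normally methylated site should stand far above background even after correction for multiple testing, and missing it three times is very unlikely. A site below that coverage is simply unassessed under your rule. Partial losses will probably still be called methylated, so the survey is conservative and detects essentially complete loss.

I would go ahead as planned. I am fairly confident that adequately covered sites uncalled in all three replicates will reflect loss of detectable methylation under these growth conditions.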